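The glycine test is meant to tell two subspecies of Campylobacter fetus apart. Growth on 1% glycine supposedly excludes venerealis, the one responsible for a notifiable cattle disease. But some venerealis isolates tolerate slightly more, which is probably one reason why an atypical variety keeps receiving the wrong name.

Now take drug discovery. The program FTMap finds binding pockets by counting where simulated small molecules gather. Its pass mark comes from soluble proteins, and many real regulatory pockets in membrane receptors fall short, probably because rival sites attract the probes and the remainder scatter over adjacent spots.

In both, a description of the familiar specimen has become an entry requirement, and the unfamiliar ones drop out of the count. Keep that in mind as we turn to hearing.

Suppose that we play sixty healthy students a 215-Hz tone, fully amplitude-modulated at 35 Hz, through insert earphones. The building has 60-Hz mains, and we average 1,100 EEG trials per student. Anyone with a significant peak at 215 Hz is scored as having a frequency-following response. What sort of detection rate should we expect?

Our entry requirement, like the glycine limit or the probe count, describes the typical case: a peak at the carrier. But modulation adds sidebands at 180 and 250 Hz, and phase locking to those is also frequency following. Some healthy people show it only at a sideband, perhaps because neural sources cancel at the carrier. So expect a high rate that probably falls a little short of the truth, although the evidence on how far is thin.

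Here the repair is to offer another way to pass. Discard 180 Hz, which is a mains harmonic, and test everybody at both 215 and 250 Hz. Keep the carrier, because the sideband alone would miss many more people. Use 0.025 for each test, meaning power above 4.05 times the mean of 20 nearby noise bins, and count a student as responding if either frequency passes.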